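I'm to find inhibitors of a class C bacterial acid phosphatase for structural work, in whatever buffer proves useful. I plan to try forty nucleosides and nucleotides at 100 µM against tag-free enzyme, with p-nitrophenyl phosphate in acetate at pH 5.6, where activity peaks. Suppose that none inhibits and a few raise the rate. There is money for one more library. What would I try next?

All forty verdicts would come from a single condition, picked because the enzyme works well in it. That choice guarantees a good signal, but says nothing about where a compound acts best. An effect can shrink or change sign between conditions, and a new library tested the same way would share the blind spot.

For me, that condition is pH. A ligand can speed up this kind of enzyme at the acidic optimum and slow it at pH 8. Nobody has established why, and the evidence is too narrow to tell me which compounds will do it. I could be shopping for inhibitors that are already in my freezer.

So I'll rerun all forty at pH 5.6 and in Tris at pH 8 before buying anything. Both buffers get 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. If pH 8 is slow, I'll incubate longer, checking linearity. I'll quench with NaOH and compare each blank-corrected rate with vehicle at its own pH. The stimulators get a dose series in both buffers, and anything that reproducibly inhibits in either stays on my list.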